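Extraction and washing can remove weakly held components, making them seem naturally absent.

When cells are fractionated, the gene regulator YAP1 falls off chromatin while histones remain. The blot therefore understates its binding and can conceal differences between conditions, although the histone control suggests that all is well.

When a myosin motor is captured on beads and washed, its tightest partner remains, but calmodulin can be missed, probably because it dissociates quickly. Yet calmodulin fills most of the partner sites on the working motor. Both methods report only what survives them.

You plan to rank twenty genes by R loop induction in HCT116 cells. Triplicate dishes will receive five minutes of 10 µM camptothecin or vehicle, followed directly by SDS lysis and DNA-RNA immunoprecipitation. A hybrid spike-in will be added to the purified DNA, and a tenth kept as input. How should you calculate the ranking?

Before calculating, identify what must survive handling.

| Case | Risky step | Vulnerable part | False reassurance |
|---|---|---|---|
| Chromatin | Fractionation | YAP1 | Histones |
| Myosin | Washing | Calmodulin | Tight partner |
| R loops | SDS extraction | Induced hybrids | Spike-in |

The last row has its own chemistry. SDS denatures drug-trapped topoisomerase I, leaving permanent nicks that probably let adjacent hybrids unwind. Vehicle DNA has few such nicks, and the spike-in arrives after the loss, so neither corrects it. Genes with short-lived gains could be ranked as unresponsive.

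Arithmetic cannot restore what immediate lysis hides, so change the harvest. Wash out the drug with PBS and allow about 15 minutes in warm drug-free medium for resealing, identically for all dishes, before lysing. Check in a pilot that this enlarges the gains. Then divide each gene's percent input by the spike-in's, rank the treated-to-vehicle ratios, and report the recovery time with the pulse length.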